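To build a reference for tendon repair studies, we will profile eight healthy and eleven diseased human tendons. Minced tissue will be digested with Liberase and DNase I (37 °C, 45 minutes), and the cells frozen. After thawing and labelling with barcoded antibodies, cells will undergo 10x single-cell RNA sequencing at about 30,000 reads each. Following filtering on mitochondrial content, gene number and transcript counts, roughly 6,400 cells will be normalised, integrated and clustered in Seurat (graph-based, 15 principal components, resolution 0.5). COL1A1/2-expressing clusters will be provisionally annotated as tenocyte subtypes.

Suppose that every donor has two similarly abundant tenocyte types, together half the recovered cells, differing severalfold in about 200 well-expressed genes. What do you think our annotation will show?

I'll start with how much signal there is. Half of 6,400 cells gives about 1,600 of each tenocyte type, or roughly 85 of each per donor. Severalfold differences in 200 well-expressed genes should be easy to detect at 30,000 reads per cell and should occupy one of the leading principal components. Because every donor has both types, integration has matching populations to align and little reason to merge them.

Could the clustering invent subtypes from random variation? Graph methods can cut up a uniform population, especially at high resolution. But uncorrelated noise leaves cells heavily interconnected, and at resolution 0.5 there is little to gain from dividing a group of this size. Noise would have to rival 200 genes changing together to obscure the real boundary, which I find implausible.

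I also wonder about the warm digestion and freezing, which can induce FOS, JUN and heat shock genes. That variation is coordinated, so it could produce a stressed subcluster. However, both types receive the same fairly short treatment, and I would expect the response to sit on top of their identities without erasing them.

Then there is the label itself. Mural cells also express COL1A1/2, so a small perivascular cluster could pick up a provisional tenocyte name. RGS5, MCAM and NOTCH3 would readily identify it, and it would not disturb the separation of the two large populations.

I expect the annotation to recover both tenocyte types as two major, clearly distinct COL1A1/2-expressing clusters, each about a quarter of the cells, present across healthy and diseased donors and marked by many of those 200 genes. I would check any additional small cluster for stress or mural markers before keeping its name, but the plan should find the two real types.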